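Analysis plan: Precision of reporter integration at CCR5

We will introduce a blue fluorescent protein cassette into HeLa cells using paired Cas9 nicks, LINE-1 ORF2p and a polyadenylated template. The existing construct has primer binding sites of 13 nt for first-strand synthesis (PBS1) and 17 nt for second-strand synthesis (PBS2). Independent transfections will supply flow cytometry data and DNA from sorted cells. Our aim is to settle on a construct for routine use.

The primary endpoint will be PBS1 junction accuracy, defined as indel-free reads divided by all quality-passing reads from that junction. PBS2 will be scored separately. Neither fluorescence nor PBS2 accuracy can substitute, because ORF2p prefers poly(A) and can apparently extend a mismatched flap there, leaving an expressed insert with a faulty first-strand boundary. The existing construct could be about 50% clean at PBS1 despite exceeding 95% at PBS2.

Our lead candidate will therefore carry 30 nt at both sites. We anticipate around 80% PBS1 accuracy with a similar insertion rate, but will run the existing construct alongside because support across loci is sparse. We will omit 50 nt sites, which risk lower efficiency.

Size selection and alignment will accommodate gains of tens of bases and losses of 40–80 bp. Frequent faulty alleles will be compared with the complete RNA, and those containing the PBS1-to-tail segment will be classed as probable tail priming. Deletions will be reported separately and, if persistent, will prompt new guides.

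Selection will weigh accuracy at both ends against insertion rate, subject to long reads confirming an intact payload.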